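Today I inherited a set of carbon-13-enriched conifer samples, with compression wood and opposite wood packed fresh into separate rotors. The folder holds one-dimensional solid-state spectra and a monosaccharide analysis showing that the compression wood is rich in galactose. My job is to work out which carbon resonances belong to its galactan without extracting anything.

I mustn't assume that fresh means mobile. Compression-wood galactan is comparatively stiff and disordered, so mobility filters and INADEQUATE would leave it largely tangled with cellulose. I'll run cross-polarisation proton-driven spin diffusion on both rotors, using 30 ms mixing to stay mainly inside each sugar. The slices I need pass through galactose C4, at 78.5 ppm (4-linked) and 69.5 ppm (terminal). From each compression-wood slice I'll subtract the opposite-wood one, scaled on cellulose. Since opposite wood has little galactan, the remainder should give me that residue's shifts.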